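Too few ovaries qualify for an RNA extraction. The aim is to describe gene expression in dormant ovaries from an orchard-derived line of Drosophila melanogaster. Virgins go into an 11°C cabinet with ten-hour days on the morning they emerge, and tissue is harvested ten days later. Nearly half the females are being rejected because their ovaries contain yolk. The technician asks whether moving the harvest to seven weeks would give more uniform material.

Move the provisional harvest to three weeks, and confirm that date with a time course in this line before sequencing anything. Deep arrest is temporary. Roughly half of females can carry yolk during the first two weeks, the share is lowest around the third, and it climbs back to about half by weeks 6–9 in unbroken cold. Ten days is probably too early and seven weeks too late. Discarding yolky ovaries at those ages leaves a selected subset that may not represent deep arrest.

1. Transfer virgins within hours of eclosion. Allow at least four independent vials of about ten for each of weeks 0, 1, 2, 3, 4, 6 and 9, or at least 280 females plus controls.

2. Check your scoring on fresh virgins, which should have no yolk, and on females held for a week at 25°C, which should all have it.

3. At each date, count females with any chamber at stage 8 or later. Record the leading stage and any degeneration too, since a single chamber makes a female positive.

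4. Plot the positive fraction p among n females, with standard error sqrt(p(1−p)/n). Forty females give a 95% margin of about 15 percentage points near one half, before vial differences, so neighboring weeks may be indistinguishable.

5. Rewarm spare females at week three and look for mature eggs within a week to confirm reversibility. Recovery after six weeks of cold can still be incomplete two weeks later.

6. Harvest a fresh cohort for RNA at the minimum you found. Repeat the pilot for any other genetic background.

Treat the expected percentages as planning figures, because their support is narrow and some strains retain considerable yolk even at their minimum. The early yolk is probably resorbed, but dissections of different females cannot establish that.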